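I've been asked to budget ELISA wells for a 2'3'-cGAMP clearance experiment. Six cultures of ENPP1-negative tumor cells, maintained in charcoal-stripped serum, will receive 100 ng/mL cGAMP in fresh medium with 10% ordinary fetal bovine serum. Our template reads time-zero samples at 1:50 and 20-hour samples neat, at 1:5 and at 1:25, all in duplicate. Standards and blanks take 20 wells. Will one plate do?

The lighter dilutions assume that an enzyme in the medium will be working. That assumption can fail with a processed ingredient, since retained protein doesn't guarantee retained activity. Stripped serum can lack cGAMP hydrolysis, and with these cells it would leave most of the input overnight, pushing lightly diluted samples off the curve.

But which serum will actually meet the cGAMP? The stripped one is only for maintenance. The incubation uses ordinary serum, whose soluble ENPP1 destroys cGAMP whatever the cells express. Expecting substantial loss is right, and the template stands.

That makes 12 wells for time zero, 36 for the endpoint and 20 for standards and blanks, or 68 altogether. I'll order one 96-well plate.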